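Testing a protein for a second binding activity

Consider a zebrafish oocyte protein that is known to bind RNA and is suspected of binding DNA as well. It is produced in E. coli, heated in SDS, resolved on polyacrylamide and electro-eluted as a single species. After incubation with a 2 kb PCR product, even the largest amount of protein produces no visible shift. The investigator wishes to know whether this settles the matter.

The result is inconclusive, because RNA from the host can remain through every one of these steps and obstruct DNA binding. Pretreat part of the stock with RNase, then assay it beside mock-treated protein over the same concentration range. Run each without probe, and test the probe with RNase alone, which may itself cause a shift.

Trust a negative only after showing that the treated protein is still dissolved and its RNA is gone. Should either check fail, try repurifying by anion exchange, or wash column-bound protein with 4–8 M urea and refold it.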